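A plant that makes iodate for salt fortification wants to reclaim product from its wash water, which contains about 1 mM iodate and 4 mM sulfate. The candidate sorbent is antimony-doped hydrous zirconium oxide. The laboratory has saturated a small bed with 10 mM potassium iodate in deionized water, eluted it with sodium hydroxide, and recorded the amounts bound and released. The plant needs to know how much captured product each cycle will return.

Recovery must be measured with the wash water itself, because the amount that resists elution depends on how the bed was loaded. Concentrated pure iodate leaves roughly a sixth behind. With dilute, sulfate-bearing feed, expect much less uptake but nearly complete release. Carrying over the laboratory percentage therefore understates recovery, and subtracting the residue per gram can wrongly erase the whole yield. Sulfate may block the irreversible sites, although its effect has not been separated from that of dilution.

Load fresh oxide at the working pH until effluent iodate settles at the feed concentration. For each fraction, multiply its volume by the feed concentration minus the effluent concentration. Sum these terms, including negative ones, to obtain the amount bound. Rinse briefly, strip with 0.1 M NaOH until release is negligible, and divide released by bound. Check any shortfall by measuring iodine on the solid. Assay iodide too, since antimony(III) reduces a little iodate.

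Rinse, pass 0.1 M HCl until inlet and outlet pH match, and repeat several times. Report the first cycle separately, as its recovery may be lower.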